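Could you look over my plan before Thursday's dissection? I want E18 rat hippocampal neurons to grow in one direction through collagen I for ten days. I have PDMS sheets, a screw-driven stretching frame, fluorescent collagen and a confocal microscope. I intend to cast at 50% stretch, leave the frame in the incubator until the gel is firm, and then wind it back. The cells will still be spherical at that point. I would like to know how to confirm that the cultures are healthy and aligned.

Wind the frame back before it goes into the incubator. Relaxing a 50% stretch on firm collagen can leave few neurons alive three days later. Being spherical does not protect them, and a two-hour stain can look reassuring. The same strain spares them when released into partly liquid collagen, so concentrate on timing.

1. Make wells about 0.35 mm deep in 1 mm PDMS. Coat them for two hours with 2 mg/ml dopamine in 10 mm Tris buffer (millimolar), pH 8.5, so that the collagen adheres. Rinse and dry them.
2. Before Thursday, rehearse with fluorescent collagen. Find the earliest release that aligns well once short fibrils appear. Expect about five minutes at room temperature, since three is usually too soon. Repeat this if the temperature, pH, concentration or batch changes.
3. Stretch the wells by 30–40%, as more adds little alignment. Keep some wells unstretched as controls.
4. Load ice-cold, neutralized 2.5 mg/ml collagen containing 2–4 million cells/ml.
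5. Wait for your calibrated interval on the bench, then release. Holds of up to 15 minutes can align fibrils, but the latest time that is safe for neurons is unknown.
6. Complete gelation for 30 minutes at 37 °C, then add medium.
7. On day 3 or later, assess survival against the controls with both live/dead staining and a metabolic assay.
8. At several depths, measure each fibril's and neurite's angle θ from the intended direction, which is perpendicular to the stretch. Average cos(2θ). Zero means no net alignment and one means perfect alignment.

Random fibrils suggest that you released too soon, while buckled fibrils and surface wrinkles suggest that you waited too long. Recast any gel released after setting, however good its first stain looks.

Stress transmitted through the set network is the likely cause of death, but this is unproven and the evidence is qualitative, so keep the day 3 check in every run.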